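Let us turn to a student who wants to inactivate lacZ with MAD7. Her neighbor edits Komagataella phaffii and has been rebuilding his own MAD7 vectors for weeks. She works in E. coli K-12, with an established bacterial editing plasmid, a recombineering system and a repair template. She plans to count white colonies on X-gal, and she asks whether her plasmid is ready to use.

A quick verdict that she must rebuild it too would cost her weeks for nothing. Think about when that effort pays. In K. phaffii, MAD7 must enter a nucleus, and replacing an SV40 localization signal with the host's Set7 signal can decide whether editing succeeds. That is why you screen signals and coding sequences together there. Her cells are bacteria, so they have no nucleus to enter. She should use the plasmid as it stands, add her guide and template, and sequence a few white colonies.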